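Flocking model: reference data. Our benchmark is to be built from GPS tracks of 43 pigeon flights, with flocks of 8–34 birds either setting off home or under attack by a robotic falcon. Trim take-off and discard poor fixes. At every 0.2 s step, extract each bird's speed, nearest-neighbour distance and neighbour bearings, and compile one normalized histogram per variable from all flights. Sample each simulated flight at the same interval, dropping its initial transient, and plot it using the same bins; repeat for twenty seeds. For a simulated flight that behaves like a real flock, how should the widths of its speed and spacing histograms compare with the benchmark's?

I start with when a pooled histogram can stand in for a single run. It works for something like equilibrated particles under fixed conditions, where every run explores the same distribution. Do pigeon flights have that property? They differ in flock size, membership, wind and whether a falcon is attacking. Within a flight, meanwhile, birds must match speeds closely to stay together.

The pooled variance is the average variance within flights plus the variance between their means. That second term would have to be small for the widths to match, and I doubt it is. GPS measures ground speed, so wind alone can shift a flight's mean by several metres per second. As a rough illustration, a within-flight standard deviation of 1.5 m/s and a between-flight one of 2.5 m/s give about 2.9 m/s pooled, nearly twice the single-flight width. Mixing tight and loose flocks broadens spacing similarly, though I am less sure by how much.

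Twenty seeds with identical parameters will not recreate those differences between flights. Residual GPS error also broadens measured spacing somewhat, pushing the comparison in the same direction.

I therefore expect a realistic simulated flight to have narrower speed and spacing histograms than the benchmark. Tuning it to fill the pooled width would make the flock too erratic. I would build histograms for each real flight, separate homing from attack, and check whether simulated means and widths fall among those of similarly sized flocks. Only simulations pooled over a matching mix of conditions should reproduce the full benchmark.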